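Anyone loading RNA into bead-bound vesicles would assume that whatever survives washing and an RNA-destroying enzyme must be inside them. Some is actually stuck to the beads. It appears with or without the electric pulse that drives loading, masking the pulse's effect. Any assay that measures a carrier along with its contents risks the same confusion.

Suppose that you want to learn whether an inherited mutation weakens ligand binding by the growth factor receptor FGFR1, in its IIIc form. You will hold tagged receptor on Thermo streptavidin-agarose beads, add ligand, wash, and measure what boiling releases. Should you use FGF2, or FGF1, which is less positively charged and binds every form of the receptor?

Once again the carrier is sampled too, and its abundant weak binding sites can compete with a few strong ones. Read ligand for RNA, and normal versus mutant for pulsed versus unpulsed. Ligand stuck to the beads would narrow the gap, making a harmful mutation look mild.

Charge won't tell you which ligand sticks. It is FGF1 that can bind strongly to this resin, though the evidence is limited. Vesicle researchers block their beads with carrier RNA, but here the demonstrated route is to pick FGF2. Use 5 µg per sample, wash with buffer containing 0.3% of the detergent Nonidet P-40, and finish with phosphate-buffered saline. Give empty beads the same treatment, and check that they keep much less ligand than beads carrying normal receptor.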